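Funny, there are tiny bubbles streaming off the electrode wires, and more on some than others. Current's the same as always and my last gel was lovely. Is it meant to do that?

Yes, it's meant to do that. The current splits water, making hydrogen at the negative electrodes and oxygen at the positive ones. You get about twice as much hydrogen as oxygen, so some wires fizz more than others. In a pulsed-field tank, the electrodes also carry different shares of the current, and the pattern shifts as the field switches. With your usual current and a lovely last gel, you can just let it run.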